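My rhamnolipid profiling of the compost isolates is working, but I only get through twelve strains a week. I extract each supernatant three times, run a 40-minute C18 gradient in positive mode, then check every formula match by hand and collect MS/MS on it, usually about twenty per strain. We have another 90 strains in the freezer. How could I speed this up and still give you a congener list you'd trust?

I'd screen everything with a short negative-mode method and confirm each congener once, since most strains will share the same ones.

Replace the triple extraction with dilution. Mix supernatant 1:1 with acetonitrile, centrifuge and dilute further as needed. Keep a single ethyl acetate extraction at pH 2 to 3 for weak producers or salty media.

On a 50 to 100 mm UHPLC C18 column, try 40 to 95% acetonitrile over 10 minutes at 0.4 mL/min with 5 mM ammonium formate, then wash and re-equilibrate. Collect data-dependent MS/MS in the same run, because negative mode gives useful fatty acid fragments.

Build a library from your confirmed congeners, and let MZmine or Skyline match within 5 ppm and about 0.1 minutes. Review only new, weak or ambiguous hits. Require each congener to have its own chromatographic peak. In particular, check your existing lists for weak di-rhamnolipids that exactly coelute with their mono partners, and keep them out of the library. In positive mode, the mono can apparently gain a rhamnose in the source, giving ions that pass both mass and MS/MS checks. Real di forms normally elute earlier, so confirm with standards that the short gradient still separates the pairs.

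First, rerun six finished strains, including a weak producer, to see what the shortcut misses. Then run batches of 30 with medium blanks, a standard and a pooled sample every ten injections. Allow roughly three weeks if culturing keeps pace, and save the long gradient for unresolved isomers and unusual strains.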